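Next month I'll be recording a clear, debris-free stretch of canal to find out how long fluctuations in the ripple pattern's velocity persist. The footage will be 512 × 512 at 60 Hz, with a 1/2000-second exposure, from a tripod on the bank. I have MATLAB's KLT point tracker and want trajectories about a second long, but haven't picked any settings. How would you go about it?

Motion blur comes to mind first, but your short exposure should make it negligible. The harder matter is finding the same feature again when it has changed and is surrounded by others much like it. With little context and a wide search, an algorithm probably picks the wrong one at times, inserting a step unrelated to the real motion.

On the canal, such steps between ripples would dilute the correlation between successive velocities, making the motion appear less persistent than it is.

Although a deforming surface seems to call for a small window, even the default 31 pixels with three pyramid levels can give large false jumps on water. Go about four times wider, with one level:

`tracker = vision.PointTracker('NumPyramidLevels', 1, 'BlockSize', [129 129], 'MaxBidirectionalError', 8);`

The 8-pixel allowance is deliberate, since a quarter-pixel limit can cost you most of the trajectories. Seed minimum-eigenvalue features in the middle of each interval, track 32 frames in each direction, and repeat from many seed frames.

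Treat this as a first guess drawn from limited experience. Watch the tracks on a short clip at 31, 65 and 129 pixels, and stay with the largest unless a smaller one shows just as few sudden leaps.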